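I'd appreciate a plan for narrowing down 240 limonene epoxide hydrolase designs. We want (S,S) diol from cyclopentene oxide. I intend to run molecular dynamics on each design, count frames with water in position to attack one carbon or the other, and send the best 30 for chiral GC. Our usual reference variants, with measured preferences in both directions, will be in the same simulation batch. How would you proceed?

Use the counting screen you describe. Near-attack conformation counts break down in this enzyme with cis-stilbene oxide, where each reacting carbon bears a phenyl ring and about half the predicted directions are wrong. Bulky or conjugating groups at those positions are therefore a warning sign. Cyclopentene oxide has neither. It is a small aliphatic epoxide, the class for which counting is reported to work in this very enzyme.

Apply the same distance and angle criteria to both carbons and to every design. Total the qualifying frames for each route, work out which route gives the (S,S) diol, and sort the designs by how strongly they favor it.

Your references supply the ordinary check that any system needs. When the batch finishes, confirm that both preferences come through and that the calls beat always picking the more common one. Nothing about this substrate calls for adding expensive transition-state calculations.

With that routine check met, take the top 30 to chiral GC as planned and pick the winner by measured ee.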